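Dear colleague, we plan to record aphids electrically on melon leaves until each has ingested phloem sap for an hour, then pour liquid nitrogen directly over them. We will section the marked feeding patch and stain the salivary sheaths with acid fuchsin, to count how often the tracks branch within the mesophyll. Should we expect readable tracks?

Whenever a specimen is flooded before being mapped, I ask whether its marker could move. That requires a marker held weakly enough for the flow to shift it. A thin carbon coating, for instance, can lift under an ionic liquid, so that wetting is measured on the wrong surface. Stylets are vulnerable because they are joined to an exposed insect. To keep them, one pours on the opposite face with the aphid hanging below, and succeeds only a third to half of the time.

Your marker, though, is the sheath. This saliva hardens inside the leaf and remains after the stylets withdraw, which is why sheaths can be stained on plants that aphids have already left. Washing the insect away won't erase its branches. Expect readable tracks, subject to ordinary sectioning losses, and go ahead with the direct pour and your usual stain.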